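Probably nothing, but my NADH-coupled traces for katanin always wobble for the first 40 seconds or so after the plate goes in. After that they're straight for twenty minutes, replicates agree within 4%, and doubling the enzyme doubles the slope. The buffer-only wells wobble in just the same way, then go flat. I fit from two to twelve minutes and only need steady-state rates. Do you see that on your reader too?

A brief wobble like that is common on plate readers, and nothing is wrong with your assay. Because the buffer-only wells do it too, it isn't coming from katanin. It's most likely the liquid and meniscus settling after the plate moves, perhaps with some temperature equilibration.

Your fit starts well after it ends, the traces are straight, and replicates within 4% are good. The doubling of slope with enzyme also shows that the coupling system is keeping up. Keep fitting from two to twelve minutes, use the same window for every well, and subtract any slope in the matched no-enzyme controls.

For the methods, it's enough to say that rates came from linear fits between two and twelve minutes, after the signal had settled. There's no need to repeat anything.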